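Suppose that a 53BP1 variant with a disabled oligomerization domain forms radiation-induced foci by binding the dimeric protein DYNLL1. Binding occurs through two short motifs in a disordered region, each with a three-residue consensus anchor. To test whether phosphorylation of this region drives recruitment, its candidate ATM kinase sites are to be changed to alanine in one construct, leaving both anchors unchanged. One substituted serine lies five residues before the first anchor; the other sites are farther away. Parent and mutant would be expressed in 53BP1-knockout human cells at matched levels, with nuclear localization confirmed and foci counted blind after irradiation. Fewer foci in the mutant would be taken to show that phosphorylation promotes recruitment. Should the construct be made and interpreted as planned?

I want fewer foci to mean that a phosphate was needed, so I need to consider what else the substitutions could do. Lower expression and failed nuclear import are covered, as is scoring bias. The knockout background removes endogenous 53BP1 that could carry the variant to breaks. Misfolding is an unlikely explanation in a disordered region.

That leaves DYNLL1 binding itself. With oligomerization disabled, this variant depends on that interaction, so weakening it should cost foci. Both anchors are intact, but is the anchor the whole binding site? It isn't. DYNLL1 binds a partner as an extended strand of roughly eight to ten residues along a groove at its dimer interface. The anchor sits near the C-terminal end of that strand, and the residues before it also make contacts and influence affinity. A serine five residues upstream is therefore at the edge of the footprint, possibly within it. Replacing it with alanine removes a hydroxyl that could form a hydrogen bond without ever being phosphorylated. The more distant sites don't raise the same concern.

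Would the second motif cover for a weakened first one? I can't count on that. Two neighbouring motifs can bind cooperatively, and a variant already lacking its main means of self-association may have little affinity to spare. The substitution may prove harmless, but if it isn't, I would see fewer foci with normal expression and localization, exactly the result being credited to phosphorylation.

I could leave that serine alone, but then I might omit the very site that matters. A co-immunoprecipitation from cells wouldn't settle it either, since reduced binding could reflect loss of either the phosphate or the hydroxyl. I need a comparison in which neither protein is phosphorylated, and bacterially expressed fragments provide that.

So I would make the construct, but make the interpretation conditional on one added measurement: the affinity of purified DYNLL1 for unphosphorylated parent and mutant fragments spanning both motifs. If they bind alike, fewer foci would support a role for phosphorylation. If the mutant binds more weakly, I would restore the nearby serine and retest before attributing any loss of foci to phosphorylation.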